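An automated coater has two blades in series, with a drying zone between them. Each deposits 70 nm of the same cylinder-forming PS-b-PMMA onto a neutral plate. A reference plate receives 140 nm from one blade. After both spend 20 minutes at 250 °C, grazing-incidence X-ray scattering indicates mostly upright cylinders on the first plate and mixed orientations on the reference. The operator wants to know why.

**Why does matching thickness and heating not guarantee matching structure?**

The downstream blade can leave the dried layer beneath it largely intact. On heating, each layer apparently forms domains before chains mix across the boundary, and those domains slow mixing further. An orientation selected in two thin layers can then outlast the anneal. This explanation is inferred, so it needs checking on this machine.

**How should the operator predict what two blades will produce?**

She should verify that the deposits add in thickness, then anneal a 70 nm coat alone. If it orders vertically, she should expect two vertical layers that line up and fuse. Each new polymer needs its own check, since layering can instead turn PS cylinders horizontal.

**What would show that the effect is lasting and extends through the film?**

She should quench both film types below the glass transition after about 5, 60, 300 and 1200 seconds. A persistent difference suggests kinetic trapping. Cross-sections, prepared by infiltrating the PMMA with oxide and removing the polymer, will show whether the cylinders connect.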